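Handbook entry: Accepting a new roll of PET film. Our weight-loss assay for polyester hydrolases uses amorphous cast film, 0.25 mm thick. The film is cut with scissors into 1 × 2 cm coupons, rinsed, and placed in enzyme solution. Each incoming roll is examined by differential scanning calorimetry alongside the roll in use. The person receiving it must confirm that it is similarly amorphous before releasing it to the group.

Crystallinity alone is insufficient for milled or homogenized PET, because grinding can make amorphous material rigid and enzyme-resistant without crystallizing it. These coupons are only cut with scissors, so that cause is absent and the ordinary crystallinity check applies.

1. Snip three 5–10 mg pieces from across each roll, because cooling during casting can vary over the width.

2. Dry them at room temperature, since oven heat can alter the structure you want to measure.

3. Scan from 0 to 300 °C at 10 °C/min. Analyze the first heating, because melting erases the film's history.

4. Calculate crystallinity as Xc = (ΔHm − |ΔHcc|)/(140 J/g). Subtracting the cold-crystallization enthalpy, ΔHcc, from the melting enthalpy, ΔHm, discounts crystals formed during the scan.

5. Release the roll if its mean matches that of the current roll. Start with a tolerance of three percentage points and adjust it from replicate scatter, as this limit has not been validated.

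6. Record Xc with the lot number so that later assays can be traced to their substrate.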